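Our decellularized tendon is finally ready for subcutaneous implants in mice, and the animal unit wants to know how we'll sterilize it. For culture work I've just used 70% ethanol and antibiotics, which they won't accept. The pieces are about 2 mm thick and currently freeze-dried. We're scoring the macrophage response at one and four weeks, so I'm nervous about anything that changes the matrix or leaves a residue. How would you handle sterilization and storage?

I'd use 0.1% peracetic acid in 4% ethanol, which largely preserves collagen and breaks down to acetic acid, water and oxygen. Get the unit's agreement first, as some require terminal sterilization.

- Cut the pieces to final size and rehydrate overnight so the solution penetrates.
- Shake in freshly made solution for two to three hours at room temperature, using at least 20 mL per gram.
- Wash aseptically in endotoxin-free PBS four times for 30 minutes, then overnight, until the pH is neutral and peroxide strips read negative.
- Culture spare pieces, cut open, in tryptic soy and thioglycollate broths for 14 days.
- Store individually in sterile PBS at 4°C for up to a month. For longer, freeze-dry aseptically and seal with desiccant.

If they insist on terminal sterilization, send dry, packaged pieces for gamma or electron beam treatment at 15 to 25 kGy, accepting some collagen damage. Supercritical carbon dioxide with peracetic acid is gentler if you can access it. I'd avoid ethylene oxide because residues could affect your readout.

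Test an extract for endotoxin too, aiming below 0.5 EU/mL, because it survives these treatments and activates macrophages. Use one batch for both time points, and treat any control materials identically.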